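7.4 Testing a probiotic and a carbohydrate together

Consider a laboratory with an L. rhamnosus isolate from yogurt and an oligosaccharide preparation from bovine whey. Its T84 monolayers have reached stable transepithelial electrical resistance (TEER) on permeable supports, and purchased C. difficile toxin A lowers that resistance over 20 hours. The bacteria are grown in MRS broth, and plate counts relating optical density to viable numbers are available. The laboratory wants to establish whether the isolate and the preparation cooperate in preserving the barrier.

The decisive choice is the inoculum. Begin near 10⁵ cfu/mL and titrate with toxin present, because the customary 10⁷ or more can conceal protection entirely. Growth may be part of the reason: oligosaccharides help a small inoculum reach high density, whereas a large one gets there unaided.

1. Wash the bacteria free of MRS, which is itself protective. Reserve separate wells with 20% MRS as the positive reference.
2. Adjust each toxin batch to leave about 20% of baseline TEER at readout.
3. Select an oligosaccharide concentration giving under 10% protection alone, trying 5 mg/mL first.
4. Prepare tenfold steps from 10³ to 10⁸ cfu/mL, with and without oligosaccharides. Include oligosaccharide-only and toxin-only wells.
5. Read baseline TEER and apply treatments directly to the cells, since separation can abolish protection. Add toxin two hours later and read again after 20 hours.
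6. Calculate R as final TEER divided by baseline. Percent protection is 100 × (R_test − R_toxin)/(R_reference − R_toxin), with toxin in all three conditions.
7. Choose the inoculum at which combined protection most exceeds the sum of the separate effects. Extend the series if the peak falls at either end, and confirm it independently.
8. Record final counts, pH and epithelial viability. Check specificity with medium pH-matched using lactic acid, killed bacteria plus oligosaccharides, and live bacteria plus lactose.

Three shortcuts mislead. Bacteria alone protect weakly, and their best dose may be a hundredfold too high for the combination. Toxin-free TEER can stay high at inocula that worsen the barrier under challenge. Finally, protective cultures can reach about pH 5, so acidity is no reason to reject a dose, and extra buffering might interfere.

The starting value rests on little evidence, chiefly from one strain and cell line. Not every organism or carbohydrate works, and short assays, nongrowing bacteria and other challenges require their own titration.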